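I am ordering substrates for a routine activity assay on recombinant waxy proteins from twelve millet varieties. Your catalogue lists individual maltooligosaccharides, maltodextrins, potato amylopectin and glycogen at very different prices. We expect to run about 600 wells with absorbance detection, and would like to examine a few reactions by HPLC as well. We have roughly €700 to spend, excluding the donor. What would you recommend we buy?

I would buy potato amylopectin for the plates and a little pure maltohexaose for HPLC. Amylopectin is inexpensive and resembles what waxy proteins encounter in the granule, while maltohexaose gives one starting peak, making extension easy to see.

At 100 µL per well and 2 to 5 mg/mL, 600 wells use at most 300 mg of amylopectin, so 5 to 25 g from one lot is ample. Add 50 to 100 mg of maltohexaose, since twenty 100 µL reactions at 10 mM use about 20 mg. As budget allowances, set aside €100 for amylopectin, €250 for maltohexaose and €100 for small packs of glycogen and low-DE maltodextrin, keeping the rest in reserve.

If the HPLC is meant to test processivity (several additions per binding), also price about 10 mg of maltooctaose to run alongside. Waxy proteins may only become processive from around eight glucose units, so brief reactions on maltohexaose could miss it, though millet's threshold may differ.

Compare your acceptors on two or three proteins first, as soluble waxy proteins can be weakly active and their rates depend strongly on the acceptor. Glycogen is easier to handle if amylopectin is too cloudy. Maltodextrin is the economical choice if your proteins prefer shorter chains, although its mixture of lengths complicates HPLC. A pure oligosaccharide throughout is mainly worthwhile for molar kinetic constants.

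Dissolve amylopectin fresh with heating, cool it before adding enzyme, and include blanks without enzyme and without acceptor. If you still need ADP detection reagents, spend the reserve on pyruvate kinase, lactate dehydrogenase, phosphoenolpyruvate and NADH for reading at 340 nm.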